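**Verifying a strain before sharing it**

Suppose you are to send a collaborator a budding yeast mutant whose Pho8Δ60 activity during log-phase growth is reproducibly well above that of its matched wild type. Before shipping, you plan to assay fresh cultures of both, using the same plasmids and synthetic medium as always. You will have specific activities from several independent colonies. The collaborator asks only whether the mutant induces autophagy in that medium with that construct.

The ordinary comparison of growing cultures answers this question. Extra work is needed when a fed, dividing mutant gives a marginal difference or none. An active allele can be overlooked in that state: plasmid-borne Atg13-44A gives only a slight signal until hydroxyurea is added. Such a borderline mutant deserves four hours in the drug, beside wild type, before anyone dismisses it.

Here the mutant already separates reliably from its control while growing, and the request is only to show induction. Arrest would add nothing necessary. It would also bring in a stress that might itself increase autophagy in the mutant, whereas untreated cultures speak directly to the collaborator's question.

Grow the independent cultures side by side and harvest them at similar log-phase densities. Measure phosphatase activity within the linear range of the reaction and divide by the protein content. A nitrogen-starved portion serves as a positive control. Report the difference between the fed strains with its uncertainty, and name the medium and construct to which it applies. Run the verification without hydroxyurea.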